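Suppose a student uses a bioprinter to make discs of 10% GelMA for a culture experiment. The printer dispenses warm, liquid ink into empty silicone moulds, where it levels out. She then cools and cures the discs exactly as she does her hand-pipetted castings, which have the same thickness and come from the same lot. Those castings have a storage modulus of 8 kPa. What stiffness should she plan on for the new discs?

You may remember that GelMA printed into a gelatin microparticle bath can be over sixteen times softer than its casting, probably because trapped particles melt and leave pores. Now look at where her ink goes. It flows into empty moulds, with no particles to trap and no bath liquid to dilute it. Her printer is acting as a pipette, and these discs are castings with the same curing history as before. She should plan on about 8 kPa, apply no softening factor, and confirm a few discs on the rheometer as usual.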